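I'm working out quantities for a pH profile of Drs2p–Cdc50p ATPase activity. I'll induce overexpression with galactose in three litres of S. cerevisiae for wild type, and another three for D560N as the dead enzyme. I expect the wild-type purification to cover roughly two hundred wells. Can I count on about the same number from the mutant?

No, expect far fewer. D560N expresses very poorly in this system, so you will recover little Drs2p and little Cdc50p. Pipetting the same volume per well would give you a control with much less complex in it.

Make the dephosphorylation mutant E342Q, which purifies as abundantly as wild type and has no detectable PI4P-dependent ATPase activity. Co-express it with Cdc50p from one plasmid and keep your purification unchanged. Some background hydrolysis will remain, so compare wells with and without PI4P, with phosphatidylserine in both. Give the second three litres to E342Q.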